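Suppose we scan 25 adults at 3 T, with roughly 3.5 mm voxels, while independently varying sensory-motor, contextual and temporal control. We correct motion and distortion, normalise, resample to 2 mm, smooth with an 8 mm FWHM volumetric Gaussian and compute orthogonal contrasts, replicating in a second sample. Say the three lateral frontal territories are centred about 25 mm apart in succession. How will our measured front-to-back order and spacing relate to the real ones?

We might wonder whether smoothing could merge the territories or shuffle their peaks. Combining the 8 mm kernel with our voxel size, haemodynamic spread and residual anatomical differences gives an effective blur of roughly 10–14 mm FWHM. That would matter for centres about a centimetre apart, but ours are separated by around twice the blur width, and each is located by its own contrast. A symmetric kernel broadens each territory while leaving its centre nearly in place, although spillover across a sulcus can nudge a peak. We should therefore recover the true front-to-back order in both samples, with overlapping edges and successive centres about 25 mm apart, give or take several millimetres.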